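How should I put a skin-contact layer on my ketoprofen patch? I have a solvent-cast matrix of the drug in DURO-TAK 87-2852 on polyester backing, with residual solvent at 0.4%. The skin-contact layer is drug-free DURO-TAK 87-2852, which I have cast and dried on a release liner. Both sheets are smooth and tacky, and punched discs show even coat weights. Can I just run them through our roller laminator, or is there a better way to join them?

Go ahead and laminate them, using even pressure to exclude air. Lamination becomes risky when a separately cured, soft silicone gel is pressed onto acrylic, because the bond can be weak enough to leave the gel on the skin. That pairing calls for coating the silicone as a liquid and curing it on the dried matrix. Both of your sheets are the same pressure-sensitive acrylic, so they will knit together under pressure. Roll them face to face, cut your patches and do your normal peel check.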